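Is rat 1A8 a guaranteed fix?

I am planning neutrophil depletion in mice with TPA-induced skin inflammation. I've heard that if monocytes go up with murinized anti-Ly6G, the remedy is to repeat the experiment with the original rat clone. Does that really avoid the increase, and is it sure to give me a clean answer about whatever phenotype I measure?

Yes, it avoids the increase: in this model, 200 μg intraperitoneally causes no detectable monocyte rise, whereas the murinized version raises blood counts. A clean answer isn't assured, because rat 1A8 leaves more neutrophils and mice can neutralize it.

Dose alongside each TPA application, with its own inflamed isotype control. Use absolute blood and skin counts, gating without Ly6G, to confirm steady monocytes and substantial endpoint depletion. If those hold and both antibodies give the same phenotype, consider extra monocytes an unlikely cause. Otherwise, reserve judgment and try genetic neutropenia, again counting both populations.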